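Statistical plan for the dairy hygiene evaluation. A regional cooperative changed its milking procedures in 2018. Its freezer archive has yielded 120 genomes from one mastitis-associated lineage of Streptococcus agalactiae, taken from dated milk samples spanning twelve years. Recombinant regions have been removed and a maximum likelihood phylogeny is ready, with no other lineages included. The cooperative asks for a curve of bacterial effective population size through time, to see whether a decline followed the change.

Root position will be inferred within the dating fit. With branches scaled to substitution counts, the BactDating call will be `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. LSD or treedater with root search enabled would also serve.

This matters because the population curve is calculated from node times. TreeTime's rerooting, or rtt before node.dating, chooses the root by a regression that treats related isolates as independent. A mistaken choice distorts branch durations, and the curve inherits the distortion. That route can fail diagnostics about a quarter or a third of the time even with a valid clock. The figure is a rough guide from idealised conditions and says nothing about how far dates shift.

Before estimating the curve, we will use DiagnoDating to simulate substitutions on the dated tree and compare branch length mean, variance, maximum and internal share with the observed values, correcting for false discovery rate. We will also test branch residuals across posterior trees. Failure will prompt inspection of extreme branches, rate variation, remaining recombination, herd structure and temporal signal. A pass will not be presented as proof of the timing.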